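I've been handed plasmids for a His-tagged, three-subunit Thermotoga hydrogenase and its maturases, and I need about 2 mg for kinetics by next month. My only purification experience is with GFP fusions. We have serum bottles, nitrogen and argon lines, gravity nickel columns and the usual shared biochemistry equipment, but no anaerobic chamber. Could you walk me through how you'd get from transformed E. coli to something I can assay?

I'd keep everything in sealed bottles or under argon, including a closed nickel column. Unlike GFP, this enzyme is destroyed by oxygen, so rehearse the transfers with resazurin in the buffer. Start with 4 litres, allowing time for a second prep.

1. Use BL21(DE3) ΔiscR if available, for better cluster loading. Grow at 37 °C in LB with antibiotics, 100 mM MOPS pH 7.4, 0.5% glucose and 2 mM ferric ammonium citrate to OD600 0.5.
2. Add 25 mM fumarate, sparge with argon for 30 minutes, then add 2 mM cysteine and 0.5 mM IPTG (assuming T7 or lac promoters). Incubate overnight at 20 to 25 °C, venting through a bubbler because gas builds up.
3. Sparge 50 mM Tris pH 8, 300 mM NaCl, 5% glycerol for an hour, then add fresh 1 mM DTT and 10 µM FMN. Use this throughout. Fresh 1 mM dithionite may help, so compare small portions with and without it.
4. Harvest in argon-flushed, O-ring centrifuge bottles. Resuspend in 40 mL buffer with 2 mM FMN, lysozyme and nuclease. Sonicate in ice water under argon, tip submerged, at 20% amplitude, 5 seconds on and 5 off, for about 40 minutes overall. Sealed detergent lysis is tempting, but can leave a multisubunit hydrogenase purifiable yet nearly inactive. Yours may tolerate it, but check against sonication on a split pellet before switching.
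5. Heat sealed at 60 °C for 20 minutes to precipitate host proteins, testing a small portion first, then spin sealed.
6. Stopper a 2 mL nickel column, flush with ten volumes of anaerobic buffer and load by cannula under gentle argon pressure. Use reductant-tolerant resin if possible, since DTT and dithionite can reduce nickel. Wash with 20 mM imidazole and elute the brown band with 250 mM into a flushed vial.
7. Check for three subunits by gel, quantify by Bradford and freeze single-use, gastight aliquots at -80 °C.
8. Assay at 60 to 70 °C with 1 mM benzyl viologen under hydrogen at 600 nm, or measure hydrogen by GC using 10 mM methyl viologen and 20 mM dithionite. Bifurcation kinetics also need ferredoxin and NAD(H), so arrange those now.

Assay every stage. Inactive lysate suggests poor maturation or damage during lysis, whereas later losses suggest oxygen. If those persist, borrow a chamber for a day, or ask an anaerobic lab for help with the column step.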